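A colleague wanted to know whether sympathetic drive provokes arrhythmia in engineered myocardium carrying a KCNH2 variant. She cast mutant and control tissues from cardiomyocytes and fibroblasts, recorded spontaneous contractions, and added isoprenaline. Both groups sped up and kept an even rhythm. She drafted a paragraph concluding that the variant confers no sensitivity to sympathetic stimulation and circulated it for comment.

KCNH2 acts in sympathetic neurons as well as in heart muscle, and its variants can make those neurons fire excessively. A bath agonist reproduces neither that firing nor the local release of transmitters and co-transmitters. Mutant tissue can thus grow more regular with isoprenaline and still lose its rhythm when its nerves are activated. Her paragraph should claim only a direct adrenergic response.

To answer the original question, she should grow the muscle with attached sympathetic organoids for six weeks, preparing control pairs, mutant pairs, and mutant neurons on control muscle. She should take a baseline at the calcium concentration giving half-maximal contraction, then deliver 30 µM nicotine in the presence of 100 nM atropine, which blocks muscarinic slowing. The measure is the standard deviation of interbeat intervals across the first 30 seconds. She must inspect the traces, since smooth acceleration also widens that spread.

Faster beating in controls, reversible by propranolol, verifies coupling, although mutant irregularity may resist that drug. The approach has been explored in only one genetic background, so she should report nonresponders and exclude direct nicotine effects using her neuron-free tissues.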